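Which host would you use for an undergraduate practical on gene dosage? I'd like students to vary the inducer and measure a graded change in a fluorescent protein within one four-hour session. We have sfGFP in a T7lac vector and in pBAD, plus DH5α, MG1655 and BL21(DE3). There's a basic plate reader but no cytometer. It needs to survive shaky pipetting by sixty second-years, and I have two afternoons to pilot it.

I'd use MG1655 with pBAD-sfGFP. It grows quickly, has low background and responds over a wide arabinose range, so pipetting errors matter less. DH5α is slower. Both lack T7 RNA polymerase, and although a high-copy T7lac vector can still give modest IPTG-dependent expression without it, that may be too faint for a basic reader.

Have cultures ready at an OD600 of about 0.3 in glucose-free LB with antibiotic. Students add 900 µL to 100 µL of premade 10× stocks in culture tubes, giving zero and six fivefold steps down from 0.2% arabinose. Shake at 37 °C for two hours, then read 200 µL duplicates for OD600 and fluorescence (about 485/510 nm). Subtract medium blanks and plot fluorescence per OD, including plasmid-free cells as a control.

Use the first afternoon to find the useful range, incubation time and a fixed gain. MG1655 consumes arabinose, so the lowest doses may fade. On the second, have a novice run the protocol and time the reading, since one reader will be your bottleneck. If LB background is troublesome, pellet and resuspend in PBS.

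Should the signal be too weak, BL21(DE3) with T7lac and 0 to 1 mM IPTG is usually brighter, but leakier and quicker to saturate.

Tell students that they are varying induction rather than gene copy number, and that the smooth curve partly reflects the fraction of cells switched on. That makes a good discussion question.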